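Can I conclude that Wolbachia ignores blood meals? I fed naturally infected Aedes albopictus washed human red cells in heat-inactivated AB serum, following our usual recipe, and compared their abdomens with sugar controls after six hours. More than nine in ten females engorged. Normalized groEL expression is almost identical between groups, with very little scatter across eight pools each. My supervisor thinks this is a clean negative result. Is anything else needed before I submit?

Your serum was heat-inactivated, and that limits the conclusion. Blood components can stay active in the midgut for hours. Heating disables some of them, which can remove a rise in Wolbachia transcripts and change hundreds of mosquito genes. Good engorgement and low scatter cannot reveal what the meal lacked.

For now, write "no detectable change six hours after a meal containing heat-inactivated serum."

To say anything about blood generally, get fresh serum and divide each donor's sample. Hold half at 56°C for 30 minutes and leave half unheated. Combine each 1:1 with the same washed cells, then feed both meals and sugar on the same day. Begin with at least four pools of five abdomens per group. Calculate 2^−ΔCt, where ΔCt is groEL Ct minus a stable host reference's Ct, and give confidence intervals for all three contrasts. Unheated versus sugar answers your question, while unheated versus heated shows what the recipe did.

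The evidence for this effect is narrow, so your colony may differ. If a difference appears, don't assume complement caused it, since heating alters other components too.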